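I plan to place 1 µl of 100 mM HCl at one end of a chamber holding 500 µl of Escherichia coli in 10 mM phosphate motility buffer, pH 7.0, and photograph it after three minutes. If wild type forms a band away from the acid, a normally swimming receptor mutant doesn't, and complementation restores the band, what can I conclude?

Best answer: A single addition, a late photograph and a single deletion resemble a design that misleads in Helicobacter pylori. There, overlapping receptors hide one another, and a mutant can lose its band while still fleeing gradients, probably because the added acid changes the pH of the whole chamber.

That explanation requires enough acid to overcome the medium. Yours mixes to 0.2 mM in 10 mM phosphate near its best buffering range, shifting bulk pH by less than a tenth of a unit. Cells meet a local disturbance against a steady background. Nor would a backup be hiding anything, since one deletion would already have abolished the response.

Run the band assay as planned. That result would support a requirement for this receptor in avoiding acid under your conditions, without proving that it detects protons directly.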